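When a signal fades, has the process behind it stopped? Soil given sugar can release less carbon dioxide from its native organic matter while releasing more nitrogen. The microbes may be respiring the sugar and still digesting the soil, so the gas understates their work.

Cancer researchers meet something similar with a blue stain for senescent cells. A week after brief exposure to a lysosome inhibitor, cells that otherwise look senescent barely stain, probably because the necessary enzyme remains disrupted. In both cases the treatment appears to reach the process that generates the signal.

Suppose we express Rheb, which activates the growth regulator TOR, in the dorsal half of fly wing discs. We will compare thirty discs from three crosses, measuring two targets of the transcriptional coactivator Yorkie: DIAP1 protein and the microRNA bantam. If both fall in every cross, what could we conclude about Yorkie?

Here too, a treatment with wide effects is assessed through things the treated cells must produce. Replication cannot expose an error built into that production. Yorkie is the hidden process, and its targets are the gas and the dye. Excess TOR activity does lower both targets without detectably reducing Yorkie activity. The evidence is limited and the mechanism unknown, but both oppose cell death, so one death-promoting response might suppress the pair.

We could therefore report two decreases, with a Yorkie-independent explanation favoured. To go further, measure transcription using fj-lacZ, ex-lacZ and a minimal diap1 enhancer, and confirm that Yorkie knockdown dims them. Where results conflict, use chromatin immunoprecipitation on 150–200 discs per genotype to see whether Yorkie has left its DNA targets. Apply the same standard when turning TOR down, which makes Yorkie more nuclear and less phosphorylated even though its binding and output fall.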